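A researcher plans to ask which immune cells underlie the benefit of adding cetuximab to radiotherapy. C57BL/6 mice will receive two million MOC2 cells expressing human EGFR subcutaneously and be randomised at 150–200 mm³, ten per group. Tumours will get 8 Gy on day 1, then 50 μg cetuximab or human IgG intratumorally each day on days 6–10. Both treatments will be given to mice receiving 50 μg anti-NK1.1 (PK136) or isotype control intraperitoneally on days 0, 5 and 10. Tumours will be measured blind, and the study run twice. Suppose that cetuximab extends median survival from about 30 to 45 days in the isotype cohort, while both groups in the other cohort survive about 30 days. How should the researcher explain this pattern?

Let's draw the four groups and see what each comparison cancels. Within each cohort, cetuximab and human IgG mice share the radiation, the foreign EGFR antigen, the needle injuries and the human protein load, so we can assign the extra 15 days to antibody that binds the tumour. Between cohorts, the isotype controls for injecting antibody, but it cannot cancel anything PK136 removes besides NK cells.

Could we be losing T cells too? NK1.1 is present on many NKT cells and on a minority of activated CD8 cells, but most conventional T cells lack it. For T-cell loss to explain the result, that small subset would have to carry nearly the whole cetuximab benefit. NK cells are much likelier candidates, because they carry an activating Fc receptor that recognises antibody-coated targets. We also see that mice given radiation and human IgG survive about 30 days in both cohorts, so there is no sign that depletion generally weakens tumour control.

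We might also wonder whether PK136-coated cells tie up macrophage Fc receptors in a way that free isotype does not. That would need a sustained blockade inside the tumour. Our dose is only 50 μg, most target cells are cleared days before cetuximab starts, and cetuximab is injected locally at high concentration, so this is unlikely.

We should therefore read the pattern as showing that the added benefit of cetuximab requires NK1.1-positive cells, most probably NK cells, while survival after radiation alone does not detectably depend on them. The likeliest mechanism is antibody-dependent killing of cetuximab-coated, irradiated tumour cells. Flow cytometry of blood and tumour can confirm that NK cells were lost and conventional T cells preserved. Depletion shows a requirement, so NK cytokines or downstream T-cell responses could still contribute to the effect.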